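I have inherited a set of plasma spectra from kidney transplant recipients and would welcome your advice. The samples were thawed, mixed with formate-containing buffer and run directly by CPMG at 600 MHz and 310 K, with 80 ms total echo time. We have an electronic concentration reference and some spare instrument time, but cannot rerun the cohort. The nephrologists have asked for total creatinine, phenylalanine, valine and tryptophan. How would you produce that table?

A metabolite in fast exchange with plasma protein loses CPMG area and gains linewidth together. Your integrals will therefore read low, but the widths tell you by roughly how much.

1. Calculate visible concentrations from the electronic reference, including dilution.
2. Spend your instrument time on well-shimmed protein-free standards, including formate, at 310 K in the same buffer. Use identical apodization.
3. Deconvolve one resolved line per compound in every spectrum, and record its half-height width in Hz.
4. Subtract the standard's width from the patient's. Then subtract the corresponding difference for formate, which does not bind and so reveals shimming changes. Revisit any clearly negative result.
5. Multiply the visible concentration by 0.9984 + 0.567 × that excess. Do this patient by patient, since binding varies, and apply no further T₂ correction.
6. Test the procedure on certified reference plasma, because the coefficients come from a single spectrometer at your settings. Adjustments under about 10% may not help.

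Label the table as linewidth-corrected estimates. Valine may remain low because it stays flexible when bound. If tryptophan's peaks have vanished, it needs another assay.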